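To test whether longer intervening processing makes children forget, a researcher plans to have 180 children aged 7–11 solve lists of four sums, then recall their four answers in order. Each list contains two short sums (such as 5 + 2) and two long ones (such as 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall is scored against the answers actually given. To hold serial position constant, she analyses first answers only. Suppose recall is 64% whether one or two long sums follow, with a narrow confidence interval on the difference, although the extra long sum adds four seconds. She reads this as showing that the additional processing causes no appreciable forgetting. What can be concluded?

The narrow interval means this is not simply an imprecise result, and 64% is well clear of floor and ceiling. Matching answer values removes differences in how memorable the numbers are, while scoring against the answers given stops arithmetic errors counting as forgetting. Using first answers does fix serial position, but it isolates later processing only if those answers start out equally well remembered.

Consider which lists supply each condition. Every list has two short and two long sums. If two long sums follow the first, the first must have been short. If only one follows, the first must have been long. She is therefore comparing the answer to a short sum after a longer delay with the answer to a long sum after a shorter delay. Counterbalancing cannot separate these, because the link holds in all six orders.

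Could the sum that produced an answer affect its recall? Working through 4 + 3 − 2 + 1 generates intermediate totals of 7 and 5, which can compete with the final 6, whereas 5 + 2 generates none. If that cost, say, eight percentage points, and four extra seconds of processing also cost eight, recall would be identical despite real forgetting. The extra effort might instead strengthen the memory, or make no difference, but nothing in this comparison tells us which. Later positions would not settle it cleanly either, since holding the target sum constant makes what follows it depend on what preceded it.

She can conclude that these two combinations give about the same recall, but not that additional processing causes no appreciable forgetting. To test that, she should let the number of long sums per list vary, and compare one against two subsequent long sums after the same type of first sum.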